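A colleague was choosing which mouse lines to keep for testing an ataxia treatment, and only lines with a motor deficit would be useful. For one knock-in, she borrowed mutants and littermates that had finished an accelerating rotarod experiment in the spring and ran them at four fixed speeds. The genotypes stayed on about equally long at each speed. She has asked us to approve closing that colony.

Keep the colony for now. These mice had practised on the rod, and a few sessions, even on another protocol, may let impaired mutants catch up at every speed. Equal practice is no safeguard, since mutants can gain more from it. Run the fixed speeds on untested littermates. Failing that, give the borrowed mice an unfamiliar, rapidly reversing rod, repeating the familiar test that week to check for age-related decline. The line may indeed be normal, but until then record: "No deficit detected in rotarod-experienced mice; compensation through practice cannot be excluded."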